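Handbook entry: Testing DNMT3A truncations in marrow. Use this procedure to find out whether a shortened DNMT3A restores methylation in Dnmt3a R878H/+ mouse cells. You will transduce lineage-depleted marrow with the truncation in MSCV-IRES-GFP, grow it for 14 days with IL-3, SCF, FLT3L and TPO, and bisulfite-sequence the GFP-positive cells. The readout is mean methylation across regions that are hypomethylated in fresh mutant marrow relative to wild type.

1. Transduce part of the same preparation with empty vector. After two weeks in culture, R878H/+ cells given vector alone have more methylation at these regions than fresh mutant marrow, so an inactive truncation can look partly functional.
2. Culture both arms identically and sort them on the same day, so that the control reflects the same handling.
3. Score the same regions in both arms, so that the values are comparable.
4. Subtract the day-14 empty-vector value from the truncation's value, and report only that difference as rescue.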